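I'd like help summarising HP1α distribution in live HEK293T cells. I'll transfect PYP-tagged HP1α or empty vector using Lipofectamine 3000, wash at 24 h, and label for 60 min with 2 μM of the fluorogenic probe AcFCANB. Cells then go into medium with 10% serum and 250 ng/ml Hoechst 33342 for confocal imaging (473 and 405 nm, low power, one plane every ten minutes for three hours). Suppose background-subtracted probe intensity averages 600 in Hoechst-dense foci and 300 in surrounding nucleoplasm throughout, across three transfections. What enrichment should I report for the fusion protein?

The detail that catches the eye is that you are measuring green fluorescence exactly where Hoechst is brightest. Hoechst has a long emission tail, and ultraviolet or violet illumination can convert some of it into a form that emits green under blue excitation. Either could make DNA-dense foci look richer in HP1α than they are.

To matter, this would have to supply a substantial part of the 300-unit difference. That is unlikely with only 250 ng/ml Hoechst, low laser power and about 19 single-plane exposures. Unconverted Hoechst is barely excited at 473 nm, so ordinary sequential acquisition keeps its tail out of the probe image. Photoconversion would accumulate with exposure and make the foci progressively brighter, whereas your values are 600 and 300 from the first frame to the last. Your empty-vector cells also receive both dyes and the same illumination, so they already provide the baseline for signal without the fusion.

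Report a **2.0-fold enrichment** of PYP-HP1α in Hoechst-dense foci relative to the surrounding nucleoplasm (600/300), stable over three hours. This fits the expected preference of HP1α for heterochromatin. Calculate the ratio within each nucleus, which cancels overall differences in expression and labelling between cells, and average those ratios within each transfection. Then give the mean and standard deviation of the three transfection averages, with n = 3, treating successive frames as repeated measurements of the same cells.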